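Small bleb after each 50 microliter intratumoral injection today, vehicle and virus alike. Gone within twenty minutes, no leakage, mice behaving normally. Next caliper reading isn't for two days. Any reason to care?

No, that sounds normal. Fifty microliters is a sizable volume for a mouse tumor, and a brief bleb is just fluid sitting under the skin or around the tumor before it disperses. Seeing it with vehicle too points to volume, and it won't affect calipers in two days. Note it in the dosing record and carry on.

A bleb can mean some of the dose ended up beside the tumor, but that's no reason to redose or exclude animals. Next time, keep the same volume, center the needle tip, inject over 20 to 30 seconds and wait about ten seconds before withdrawing.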